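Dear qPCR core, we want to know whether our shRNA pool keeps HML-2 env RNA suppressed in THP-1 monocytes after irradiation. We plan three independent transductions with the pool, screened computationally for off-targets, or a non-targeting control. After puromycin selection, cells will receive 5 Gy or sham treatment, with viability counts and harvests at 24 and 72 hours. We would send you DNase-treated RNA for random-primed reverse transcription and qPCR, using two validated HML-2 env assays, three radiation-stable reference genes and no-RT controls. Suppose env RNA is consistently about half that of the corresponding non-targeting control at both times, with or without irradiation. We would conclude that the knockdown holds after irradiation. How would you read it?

I start by following a transduced cell through the experiment. It survives puromycin, makes hairpins continuously, then receives 5 Gy. Over the next three days it may arrest, enlarge, change its transcription or begin to die. Arrest should not stop an integrated cassette from working, although stress could alter hairpin expression or processing. Any substantial loss of silencing would push env RNA back towards the control level, and 72 hours gives that a reasonable chance to show.

Radiation may also induce HML-2, so a knockdown cell could contain more env RNA than it did before treatment. However, each sample is compared with a non-targeting control given the same dose and harvested at the same time. That comparison measures whether knockdown persists even if the baseline moves.

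Could I be looking at an unusual set of survivors? If the most strongly silenced cells died preferentially, I would expect the ratio to drift with time or differ from sham. It does neither, and the viability counts would help expose unequal losses. Three radiation-stable references also make distortion from changing RNA content unlikely.

Next I consider the molecules reaching the tube. HML-2 has many genomic copies, so stray DNA could matter, but DNase and no-RT controls address that. Random priming captures nuclear and antisense transcripts that the hairpins may never act on, which would tend to understate knockdown. The assays may not see every locus equally, but agreement between two validated assays makes a primer artefact unlikely. Computational screening cannot exclude all off-target effects, though these would matter more if you were attributing a phenotype to env loss.

I would read the result as you do and go ahead as planned. I am fairly confident that it shows roughly twofold suppression of the measured HML-2 env RNA, relative to matched controls, persisting at 24 and 72 hours after 5 Gy.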